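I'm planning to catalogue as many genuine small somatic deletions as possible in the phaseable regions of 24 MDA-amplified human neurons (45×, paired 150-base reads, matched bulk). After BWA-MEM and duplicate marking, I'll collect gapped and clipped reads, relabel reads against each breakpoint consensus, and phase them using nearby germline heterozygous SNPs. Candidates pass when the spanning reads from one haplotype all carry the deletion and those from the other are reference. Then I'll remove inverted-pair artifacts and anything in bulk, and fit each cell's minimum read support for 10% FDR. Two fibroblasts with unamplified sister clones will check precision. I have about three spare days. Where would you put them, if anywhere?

A real deletion begins on both strands of one homologue, and MDA may amplify that homologue poorly or not at all. Three days of analysis cannot recover those molecules. If it does amplify, its reads may align with a gap, become clipped, or be forced onto the reference when the breakpoint lies near an end. Collecting both gapped and clipped reads and relabelling against the consensus already covers most of that, so I would leave the aligner alone.

Next, those reads must link to a SNP and agree unanimously. Here a genuine deletion can acquire an apparent reference read through polymerase slippage, a chimera that switches haplotypes, or a miscalled SNP base. A read ending within breakpoint microhomology can also look like reference despite supporting neither allele. One such read vetoes the candidate. If, for illustration, 2% of reads were misassigned, a site with twenty informative reads would fail a third of the time, and better coverage would make matters worse. Yet unanimity has a purpose, because artifacts arising on one strand or during amplification typically leave a mixed haplotype. Relaxing it blindly could admit many false calls.

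Further along, the inverted-pair filter, bulk subtraction and fitted support threshold all remove candidates, and the fibroblast comparison tells you whether the survivors are real. False positives are thus well attended to, but nothing measures the genuine deletions discarded, and two fibroblasts may contain too few to locate the losses. Your germline heterozygous deletions can do that, since they are plentiful, known from bulk, and pass through the same amplification in the same neurons.

Put the days into running phaseable germline deletions through the pipeline with bulk subtraction switched off, counting losses at each step by size and repeat context. If they mostly vanish through amplification dropout, keep the pipeline and report that sensitivity. If well-supported ones fail on ambiguous or isolated discordant reads, treat the ambiguous reads as uninformative, allow the smallest discordance that rescues the rest, and refit the thresholds, keeping the change only if the sister clones remain consistent with 10% FDR.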